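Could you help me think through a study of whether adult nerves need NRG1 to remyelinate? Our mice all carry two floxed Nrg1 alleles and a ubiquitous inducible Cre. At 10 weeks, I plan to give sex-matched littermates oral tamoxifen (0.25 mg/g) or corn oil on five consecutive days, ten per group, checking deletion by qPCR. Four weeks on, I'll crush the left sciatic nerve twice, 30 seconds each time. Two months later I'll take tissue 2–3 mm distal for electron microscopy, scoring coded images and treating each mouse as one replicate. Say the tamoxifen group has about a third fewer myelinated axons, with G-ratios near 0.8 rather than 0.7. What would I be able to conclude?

Let's walk through what each mouse receives. Oil, gavage, surgery and fixation are shared, but only one group gets tamoxifen and activated Cre. Tamoxifen affects oestrogen signalling and sterol metabolism, and Cre can damage DNA. To explain our result, those effects would have to outlast four weeks of washout and leave a large deficit two months later. At equal axon diameter, moving from 0.7 to 0.8 means roughly 40% thinner myelin. That is much more plausibly due to losing a major myelination signal. Tamoxifen-treated Cre mice without floxed alleles would test the remaining doubt.

The crush also severs axons, so fewer myelinated profiles could mean that fewer grew back. Two months is ample to travel 2–3 mm, making slow growth an unlikely explanation, although axon loss could contribute. We can check on the same sections by counting total axons per nerve and those above roughly 1 µm that lack myelin. Plotting G-ratio against diameter will separate thinner sheaths from a change in calibre.

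With deletion confirmed, we can reasonably conclude that adult NRG1 is needed for normal remyelination at two months after crush. Preserved axon numbers with more large, bare axons would assign the missing third to failed myelination too. Our claim covers that time point, so it leaves open whether repair eventually catches up, and ubiquitous deletion doesn't tell us whether the relevant NRG1 comes from axons, Schwann cells or both.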